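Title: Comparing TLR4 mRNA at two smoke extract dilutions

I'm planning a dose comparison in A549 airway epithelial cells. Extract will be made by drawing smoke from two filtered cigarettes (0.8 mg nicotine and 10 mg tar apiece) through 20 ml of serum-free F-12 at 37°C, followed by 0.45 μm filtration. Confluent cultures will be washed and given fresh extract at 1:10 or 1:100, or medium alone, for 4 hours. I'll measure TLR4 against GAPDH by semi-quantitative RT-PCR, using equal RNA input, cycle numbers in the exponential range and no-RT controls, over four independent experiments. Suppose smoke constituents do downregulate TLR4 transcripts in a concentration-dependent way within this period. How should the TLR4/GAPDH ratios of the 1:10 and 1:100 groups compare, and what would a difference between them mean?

If I imagine this giving a wrong answer with clean no-RT lanes and exponential amplification, the fault probably lies before RNA extraction, because those controls say nothing about the state of the cells. The stronger extract might have injured them, and loading equal RNA would conceal the loss.

How likely is that? Two cigarettes in 20 ml gives 0.1 cigarette per ml, so my highest exposure is 0.01 cigarette per ml. Even complete capture of the stated nicotine yield would give only about 8 μg/ml, roughly 50 μM, which is far below acutely toxic levels. Reactive aldehydes and oxidants matter more, especially without serum, but A549 cells have strong antioxidant defenses, and these cultures are confluent and exposed for only four hours. Losing a few cells would also remove both transcripts together. To create a false dose response, injury would have to be extensive enough to deplete TLR4 preferentially in the remaining monolayer. I think that is unlikely here, and a viability check on parallel wells would document it.

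The other thing those controls cannot see is a change in the denominator. If smoke induced GAPDH, the ratio would fall without any change in TLR4. However, an apparent halving would require GAPDH to double, which is a lot for an abundant, long-lived transcript in four hours. With equal RNA input, I would also see it in the GAPDH bands themselves.

Under the stated supposition, I therefore expect the TLR4/GAPDH ratio to be lower at 1:10 than at 1:100, with medium alone highest and 1:100 possibly close to it. A reproducible difference would mean that more concentrated extract lowers steady-state TLR4 mRNA further. I would not expect a tenfold difference just because the doses differ tenfold, and the result would not distinguish reduced transcription from faster decay or establish a fall in receptor protein.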